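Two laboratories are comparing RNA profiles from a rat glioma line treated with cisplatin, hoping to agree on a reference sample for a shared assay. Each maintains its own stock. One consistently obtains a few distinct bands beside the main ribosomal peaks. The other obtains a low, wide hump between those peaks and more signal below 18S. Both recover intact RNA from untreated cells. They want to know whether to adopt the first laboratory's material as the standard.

Any profile reflects the cells' response, other organisms in the culture, and damage during extraction. Each contribution predicts something different.

Extraction damage should also affect controls processed alongside treated samples. So run a dose and time series in one batch. A hump that grows with exposure while controls stay intact points to the treatment, and such diffuse breakdown is usual for clean cells.

An infection should follow the stock. Mycoplasma can shift drug-induced fragments into distinct bands while leaving untreated RNA intact, so an infected stock could give the neater result every time. Choosing by neatness could thus make contamination the standard.

Hence both laboratories should test the cultures they used by Mycoplasma PCR before choosing. Replace any positive stock, or cure and retest it, then treat again. If the bands become a hump, infection is implicated.

Finally, the cells' own response should survive that cleanup. Only bands seen in clean cells support specific cleavage, which apoptosis can cause. How widely infection alters these profiles is unknown, so appearance cannot substitute for the test.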